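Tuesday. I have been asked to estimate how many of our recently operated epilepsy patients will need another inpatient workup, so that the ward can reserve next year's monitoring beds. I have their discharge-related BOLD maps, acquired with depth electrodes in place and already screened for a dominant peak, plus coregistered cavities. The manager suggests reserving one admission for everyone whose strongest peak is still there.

That would probably overbook us. Contacts suppress nearby signal, so a weaker cluster that we removed may have been the true focus, and such patients often do well. I need to overlay every significant cluster on each cavity. Where none was resected, I'll count a likely failure. Where the peak survived but any cluster was cut, I'll mark the case indeterminate and budget a range. Removed peaks still need some beds, since success isn't assured. With evidence this slim and other labs divided, I'll first check both counting rules on our older patients.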